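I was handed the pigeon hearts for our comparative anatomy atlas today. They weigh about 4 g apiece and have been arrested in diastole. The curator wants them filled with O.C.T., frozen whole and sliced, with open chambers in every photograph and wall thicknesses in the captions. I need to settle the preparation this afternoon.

My instinct is to restore end-diastolic volume, but that is about three times too much. Even a single stroke volume could burst the right wall in the freezer, presumably as medium swells against stiffening tissue. A good appearance after injection won't reassure me.

I only need visible cavities, so I'll calculate stroke volume as 0.175 × M^1.05 mL, using heart mass in grams, and inject half: about 0.38 mL per ventricle. Support for that fraction is thin, especially in pigeons. I'll section frozen spares first and go lower if they tear.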